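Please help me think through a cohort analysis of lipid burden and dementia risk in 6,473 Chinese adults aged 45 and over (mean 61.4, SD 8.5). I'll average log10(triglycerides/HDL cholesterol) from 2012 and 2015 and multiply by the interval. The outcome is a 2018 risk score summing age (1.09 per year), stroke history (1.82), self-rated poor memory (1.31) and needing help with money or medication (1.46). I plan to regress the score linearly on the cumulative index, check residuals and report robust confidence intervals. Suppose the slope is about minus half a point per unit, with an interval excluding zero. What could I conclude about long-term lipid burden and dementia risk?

I'll start with what makes this score vary. Age contributes 1.09 points per year, so an SD of 8.5 years gives about 9.3 points of spread. The other three items together can add at most 4.59. The outcome is therefore almost entirely age, and the planned regression doesn't adjust for it.

How much age imbalance would produce the slope? People one unit higher on the index would need to be only about 0.46 years younger. If the index has an SD of roughly one, that is a correlation of about minus 0.05. I find that very plausible, since triglycerides often decline in later life, and frailty and selective survival can push the same way. By contrast, getting half a point from stroke alone would require its prevalence to fall by about 27 percentage points per unit, which is implausible and opposite to the expected direction. Robust intervals and tidy residuals wouldn't expose any of this.

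I also notice that the remaining items are only proxies for dementia. Higher lipids could raise the score through stroke without any measured cognitive decline.

So I'd read the negative slope as most likely showing that people with higher lipid indices are slightly younger, and I wouldn't conclude that lipid burden protects against dementia. I'd subtract the age term, then model the remainder with adjustment for age, sex, education, residence and other confounders, examining each component too. I'd expect the slope to shrink towards zero or turn slightly positive. A claim about dementia itself would need cognitive follow-up or diagnoses.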